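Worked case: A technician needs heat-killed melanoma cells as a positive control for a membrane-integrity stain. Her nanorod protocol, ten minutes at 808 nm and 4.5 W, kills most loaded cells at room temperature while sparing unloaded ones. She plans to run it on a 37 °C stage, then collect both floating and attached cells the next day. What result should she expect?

A setting is being transferred to a baseline closer to injury, where formerly harmless inputs can become destructive. At 37 °C, particle-free cells may withstand only a third to a fifth of their former laser power, probably because little thermal reserve remains. Deaths at 4.5 W could therefore no longer be attributed to the nanorods alone.

Her purpose, however, requires no such attribution. A cell with a ruptured membrane takes up the stain whether the particles or the beam caused the damage, and extra killing only helps. She should expect a largely dead, stain-positive sample, and can use 4.5 W without titrating again.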